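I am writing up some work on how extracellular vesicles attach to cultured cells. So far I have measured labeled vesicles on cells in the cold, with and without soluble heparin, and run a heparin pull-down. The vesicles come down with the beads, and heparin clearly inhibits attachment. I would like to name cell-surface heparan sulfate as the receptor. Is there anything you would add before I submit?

Naming it now could get its role backward. Heparin binds more partners than heparan sulfate (HS) does, and vesicles that behave like yours can still be hindered by HS. For fibroblast vesicles meeting fibroblasts, its loss from either side can increase attachment roughly 2- to 2.5-fold. Reports from other systems are mixed, so determine your own direction.

1. Most importantly, tune the detector on a digested pilot and secure linearity across 0.1 to 5 times control. A saturated increase can resemble no effect.
2. Expose cells to heparinases I and III (1.2 and 0.6 milliunits/mL, 37°C, one hour), with mock and chondroitinase controls. Check that HS staining and binding of an HS-dependent ligand both fall.
3. Treat vesicles separately at half strength, overnight at room temperature. Repurify them and their mocks, confirm HS loss and unchanged size and brightness, and match particle numbers.
4. Repeat your binding assay in independent pairs, report exp(mean(ln(treated/mock))), and t-test the log ratios against zero.

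Claim an attachment role only if binding drops.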